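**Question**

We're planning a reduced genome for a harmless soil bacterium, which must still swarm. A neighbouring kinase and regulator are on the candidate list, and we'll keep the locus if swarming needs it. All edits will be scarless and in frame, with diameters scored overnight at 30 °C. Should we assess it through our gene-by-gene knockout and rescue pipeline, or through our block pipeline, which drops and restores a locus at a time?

**Best answer**

Many people would worry about a resistance cassette disturbing downstream genes, but your edits won't leave one.

I'd look instead at the assumption that if removing a piece hurts, removing everything must hurt at least as much. That fails whenever a piece left in place is itself harmful. In yeast surface display, a receptor fragment that keeps its original export signal can fare worse than one stripped of it, probably because the extra segment promotes clumping inside the cell.

Your gene-by-gene route would leave first a regulator with no kinase to control it, then a kinase with no proper target. Either might upset swarming, possibly through cross-talk with other signalling proteins. You would mark both genes as indispensable and keep a locus you could have discarded. There's too little evidence to say how often this happens.

Use the block pipeline. Cells lacking both kinase and regulator can swarm normally even though each single mutant swarms badly, and rescuing a single can't distinguish a needed protein from one that merely restrains its partner. Remove both genes completely, decide beforehand how much loss of diameter matters, and compare with the parent on the same day, including any singles you make. If the double's confidence interval excludes that loss, drop the locus. If it is defective and returning both genes restores swarming, keep it.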